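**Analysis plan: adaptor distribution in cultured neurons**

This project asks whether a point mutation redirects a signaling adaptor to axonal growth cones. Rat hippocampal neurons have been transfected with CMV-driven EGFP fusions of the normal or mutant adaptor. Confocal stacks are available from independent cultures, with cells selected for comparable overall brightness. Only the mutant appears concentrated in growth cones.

Before attributing enrichment to the mutation, we will repeat both constructs with the unrelated monomer mScarlet, preserving promoter, linker, fusion position and expression, and verifying wild-type function. EGFP might retain only the variant that becomes locally concentrated, which brightness matching and replicate cultures cannot reveal.

Using mean intensities, we will calculate (growth cone − background)/(axon shaft − background). Mechanistic analysis will proceed if the mutant exceeds wild type beyond culture variation under both tags. Enrichment confined to EGFP will be reported as a likely artifact and checked with a small epitope tag.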